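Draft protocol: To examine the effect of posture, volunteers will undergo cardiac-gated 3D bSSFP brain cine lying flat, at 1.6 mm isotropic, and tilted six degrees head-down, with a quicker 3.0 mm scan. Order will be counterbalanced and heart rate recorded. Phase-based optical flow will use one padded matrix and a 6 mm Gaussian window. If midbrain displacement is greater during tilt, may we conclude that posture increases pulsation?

Comments: The two conditions differ in how finely they are imaged, and the outcome is calculated from brightness variations. As voxels grow, more of them span boundaries, where signal fluctuations may masquerade as movement.

Here the tilted scan mixes more midbrain with surrounding fluid. Its displacement is apt to be overstated, so the hoped-for result could appear without any response to posture.

As drafted, the conclusion would not follow. Voxels larger than about 1.8 mm can raise these estimates despite a shared matrix and window. The evidence is qualitative, and partial volume is a suspected explanation, so the excess cannot be calculated and subtracted. Please revise as follows.

1. Acquire both postures at 1.6 mm, or both at 1.8 mm if time is tight.
2. Keep the padded matrix and all analysis settings fixed.
3. Repeat the flat scan to measure rescan variability, and judge the tilt effect against it.
4. Before using any 3.0 mm data, scan the same volunteers flat at both resolutions, and treat an excess beyond that variability as probable bias.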